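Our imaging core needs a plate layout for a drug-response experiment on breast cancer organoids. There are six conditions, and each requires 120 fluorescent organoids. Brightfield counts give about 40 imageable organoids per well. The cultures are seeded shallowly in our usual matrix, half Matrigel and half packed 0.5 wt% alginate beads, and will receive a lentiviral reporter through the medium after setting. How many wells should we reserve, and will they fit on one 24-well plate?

An organoid contributes data only if it is both imageable and labeled. With n imageable organoids per well and a positive fraction p, each well supplies n × p on average. Collecting N therefore takes W = N ÷ (n × p) wells, rounded up.

The decisive term is p, which depends on vector reaching cells through the gel. Borrowing the near-zero value for set Matrigel, or reasoning from bulk alginate's fine mesh, would inflate W more than tenfold and make the experiment look impractical. Neither describes a 1:1 composite of Matrigel and 0.5 wt% alginate microgels, for which a sensible starting value is 0.8–0.9.

Taking p = 0.8 gives 120 ÷ (40 × 0.8) = 3.75, or four wells per condition. Six conditions need 24 wells, filling one plate, with labeling controls on another.

That starting value rests on a single organoid type and reporter. Pilot dose and exposure against pure Matrigel, suspension-transduced and vector-free controls, then substitute your own p. It counts positive organoids, so also check the labeled share of cells before treating fluorescence as organoid size.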